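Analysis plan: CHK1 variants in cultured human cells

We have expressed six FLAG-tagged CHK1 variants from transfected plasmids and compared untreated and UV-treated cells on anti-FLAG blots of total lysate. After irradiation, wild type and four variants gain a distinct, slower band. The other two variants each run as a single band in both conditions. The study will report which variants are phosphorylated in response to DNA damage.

The four variants with clear induced shifts will be reported as positive. The other two remain unresolved pending immunoprecipitation and phospho-specific blotting. When CHK1 is overexpressed, only a small share may shift, and a mutation can reduce that share below detection. The wild-type lane shows only that a response of wild-type size is visible.

1. We will prepare untreated and irradiated cells carrying each unresolved variant, wild type, S345A or empty vector, choosing a dose and recovery time that give strong wild-type phosphorylation.
2. We will lyse cells in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, with orthovanadate and protease inhibitors, and clear debris at low speed.
3. We will rotate 10 mg of protein in 500 µL with mouse anti-FLAG for one hour at 4°C, titrating the antibody by CHK1 depletion, then add 50 µL of compatible protein A or G beads for another hour.
4. After three washes in lysis buffer, we will boil the beads for five minutes in 120 µL of 2× Laemmli buffer.
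5. We will run two 55 µL portions on 8% gels, probing one blot for human phospho-S345 and the other with rabbit anti-FLAG.

Any reproducible induced phospho-specific band counts as positive, however faint. "No detectable S345 phosphorylation" requires an absent band, recovery comparable to wild type, a wild-type response and blank negative controls. Poor recovery leaves a variant unresolved.

We will compare calls with checkpoint delay. A functional variant that scores negative will prompt a review of sensitivity, although function cannot replace the blot.

These amounts come from limited fission yeast work, and the sensitivity gain is unmeasured, so we will check our detection limit by diluting irradiated wild-type lysate into S345A lysate. Other phosphorylation sites will remain untested.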